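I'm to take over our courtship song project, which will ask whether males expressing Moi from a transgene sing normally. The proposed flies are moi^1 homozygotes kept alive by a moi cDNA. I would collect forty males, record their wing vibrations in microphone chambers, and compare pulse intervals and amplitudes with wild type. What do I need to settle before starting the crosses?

The genotype matters more than any microphone setting. The moi message also encodes dTgs1, a protein with a separate job, and moi^1 homozygotes have only about half the heterozygous amount in their larval brains. The cDNA will keep my flies alive without replacing it. That shortage leaves roughly one adult in five with faulty wing expansion and ptilinum retraction, which is a poor start for recording a sound made by wings. If the song differed, I couldn't assign the difference to Moi.

Could I just pick males with good wings? That would hide the incomplete rescue without repairing it.

I need the whole moi-dTgs1 genomic fragment under the tubulin promoter, which brings dTgs1 back and makes the adult defects much rarer. Both coding sequences must stay intact, since a catalytically dead dTgs1 is hardly better than moi alone.

I'll cross that construct into moi^1, score every adult before setting any aside, and record from males carrying both transgenic coding sequences.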